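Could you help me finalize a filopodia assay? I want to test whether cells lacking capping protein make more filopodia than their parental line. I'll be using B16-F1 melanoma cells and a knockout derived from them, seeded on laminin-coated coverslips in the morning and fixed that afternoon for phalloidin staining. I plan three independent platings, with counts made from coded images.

Your design will do the job. Coating is a concern with NIH 3T3 capping protein knockouts, whose filopodia are masked on fibronectin and appear on bare glass or poly-L-lysine. You have B16-F1 knockouts on laminin, where they form abundant filopodia, so you need no second surface.

Seed both lines side by side in the same medium, fix them at the same time, and count from your coded images. Compare the genotypes across your three platings and mention laminin in the conclusion. Run it as planned.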